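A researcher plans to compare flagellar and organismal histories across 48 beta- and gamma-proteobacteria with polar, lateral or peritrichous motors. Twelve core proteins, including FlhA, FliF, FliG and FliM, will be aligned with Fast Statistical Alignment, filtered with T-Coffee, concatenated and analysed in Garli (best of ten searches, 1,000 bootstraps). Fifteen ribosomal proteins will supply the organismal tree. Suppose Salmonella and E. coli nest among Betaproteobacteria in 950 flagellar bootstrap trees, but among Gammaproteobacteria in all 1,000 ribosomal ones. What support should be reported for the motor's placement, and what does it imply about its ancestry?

Report 95% bootstrap support (950 of 1,000 replicates) for placing the Salmonella and E. coli motor among Betaproteobacteria, alongside 100% support for placing the organisms among Gammaproteobacteria. This strong conflict is best explained by horizontal acquisition of the flagellar system from a betaproteobacterial lineage by a common ancestor of the two species.

The two values answer separate questions. Ribosomal proteins are mostly inherited vertically and track the cell's lineage, while flagellar proteins track the motor's. The ribosomal result therefore takes nothing away from the flagellar support. Each value should appear on the relevant branch of its own best maximum-likelihood tree. Bootstrap support measures how consistently resampled alignment columns recover a grouping, so 95% is not the probability that a transfer occurred.

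One might wonder whether concatenation is misleading, since it forces twelve proteins onto one history. That would matter if the components had often been exchanged separately. However, core flagellar proteins work as a tightly interacting machine and are encoded in clustered, coregulated operons, which favours their inheritance or transfer together. Combining them is a reasonable way to recover the history of the motor's core.

The nesting also suggests the direction of transfer. Enteric motors falling inside betaproteobacterial diversity point to a betaproteobacterial donor, whereas transfer the other way would put betaproteobacterial motors inside a gammaproteobacterial group. Ancient duplication followed by differential loss could produce a conflict, but explaining this nested position would require prolonged retention of several copies and multiple independent losses.

Because Salmonella and E. coli share the placement, a single acquisition before they diverged is the simplest history. They are Gammaproteobacteria whose motor is most likely of betaproteobacterial descent.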